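A nearly bare plate after one night suggests that most of the bacteria are dead. With strains stressed by their own fatty acid production, that can be badly wrong. Colonies keep arriving for days, probably as injured cells recover. An incubation suited to healthy cells has confused speed with survival, as any early cutoff can.

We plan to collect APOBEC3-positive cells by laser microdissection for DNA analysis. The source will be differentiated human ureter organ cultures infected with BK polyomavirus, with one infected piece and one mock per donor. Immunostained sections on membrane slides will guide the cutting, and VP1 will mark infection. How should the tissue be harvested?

Here too, cells count only if they have declared themselves by the time we stop, and any that are slower will be missed. VP1-positive cells are like the first colonies, and APOBEC3-positive cells like the latecomers. Fixing as soon as infection is obvious would leave almost nothing to collect from a perfectly capable donor. A plate can be recounted tomorrow, but this harvest has to be right the first time.

In intact urothelium, detectable APOBEC3 coincides with late cytopathic change. Day 14 can be too soon, even with large T antigen and VP1 throughout the tissue.

1. Fix infected and mock pieces at about day 21.
2. Check several levels for inclusions, dissolving nuclei and VP1-positive cells leaving the surface.
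3. If viral proteins are present without extrusion or APOBEC3, fix later for subsequent donors, provided that mocks stay healthy. If the epithelium is largely destroyed, fix earlier.
4. Collect stained cells around extrusion sites, expecting most to be neighbours that lack viral proteins.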